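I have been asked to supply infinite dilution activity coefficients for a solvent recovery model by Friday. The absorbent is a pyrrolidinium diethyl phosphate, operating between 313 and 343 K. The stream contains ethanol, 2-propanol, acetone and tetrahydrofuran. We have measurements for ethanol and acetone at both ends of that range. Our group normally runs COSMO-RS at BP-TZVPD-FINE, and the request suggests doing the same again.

Prediction errors in diethyl phosphate liquids depend on the solute family as well as the level, so I should read the compound list first. Hydrocarbons are where our habit would hurt. FINE makes alkane values about ten times too large, BP-TZVP makes them too small, and the cheapest option, BP-SVP-AM1, gets closest while remaining low. With hexane in the stream, I would compare all three and choose separately for each family.

My list has two alcohols, a ketone and a cyclic ether. Those are the families FINE handles best, typically to within a few tens of percent. I can go ahead with our normal setup.

1. I will generate the four solutes and both ions at the FINE level and use the matching parametrization, since its parameters were fitted to that kind of input.
2. I will enter the ions as an equimolar mixture and calculate γ∞ across 313 to 343 K.
3. I will check which mole fraction basis the program reports. If it counts the ions separately, I will divide γ∞ by two. If it has already converted to ion pairs, I will leave the values alone.
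4. I will calculate ln(predicted/measured) for ethanol and acetone. Other groups have had mixed results, and our parametrization release may behave differently, so this is worth a few minutes. If everything is off by about 0.69, I will look at the basis again.
5. I will compare the predicted and measured slopes of ln γ∞ against 1/T, because a reasonable value can still come with the wrong temperature trend.
6. I will hand over measured values where we have them and FINE predictions for the rest, marking tetrahydrofuran as lacking a local ether check. I will also ask the modeler to vary the predictions by about a third, or more if my comparison calls for it.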